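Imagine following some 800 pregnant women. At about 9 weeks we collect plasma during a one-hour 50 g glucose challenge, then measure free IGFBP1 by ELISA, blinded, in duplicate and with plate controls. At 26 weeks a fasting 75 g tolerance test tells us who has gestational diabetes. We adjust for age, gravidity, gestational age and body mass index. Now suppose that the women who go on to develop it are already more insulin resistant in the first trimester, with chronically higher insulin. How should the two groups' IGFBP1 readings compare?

Your ELISA responds to circulating IGFBP1 that is accessible to its antibodies, and that pool is governed largely by the liver, where insulin suppresses IGFBP1 transcription. Chronically higher insulin should therefore pull it down. Hepatic insulin resistance could blunt this, but would have to cancel the extra insulin entirely, and insulin-resistant people without insulin deficiency generally have low IGFBP1.

The glucose drink deserves a thought, because it raises insulin and could leave your readings below baseline. However, insulin stops new production, and the existing protein still has to clear, so the fall is modest in the first hour and develops mostly afterwards. Everyone also gets the same load. To erase the difference, the unaffected women would need a much steeper fall within that hour, enough to offset a longstanding gap. That is unlikely, and a larger insulin response in the resistant women would, if anything, widen it. You just shouldn't quote these as fasting concentrations.

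The decidua also makes IGFBP1, and pregnancy changes its phosphorylation, which can affect IGF binding and antibody recognition. To hide the effect, that contribution would have to swamp the insulin-regulated signal or run the opposite way between groups. With one assay, a narrow sampling window and adjustment for gestational age, I'd expect it mainly to add scatter. If there were no early metabolic difference, neither this nor the drink would be likely to separate the groups, and their adjusted distributions should roughly coincide.

So I'd expect lower free IGFBP1 at 9 weeks in the women who later develop gestational diabetes, with risk rising as IGFBP1 falls. Adjusting for body mass index will probably shrink the association without removing it, since adiposity captures only part of insulin resistance. With roughly 40 to 80 cases, depending on your population and criteria, a moderate shift should be detectable, although individual readings will overlap considerably.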